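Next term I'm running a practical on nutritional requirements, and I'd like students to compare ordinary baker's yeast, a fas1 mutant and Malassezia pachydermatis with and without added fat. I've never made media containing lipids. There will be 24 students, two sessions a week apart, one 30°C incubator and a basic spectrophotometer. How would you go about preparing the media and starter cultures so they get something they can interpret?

I'd use plates, inoculated in session one and scored in session two, because lipids cloud broth and Malassezia clumps. Keep the spectrophotometer for matching inocula.

Make three media: plain YPD, YPD with 1% Tween 40 and 1 mM myristic acid, and modified Dixon as your Malassezia positive control. For a litre of the supplemented YPD, dissolve 0.23 g myristic acid in 5 mL ethanol, mix with 10 mL warm, autoclaved Tween, and stir into the autoclaved agar at about 60°C. The Tween also feeds Malassezia, which uses free myristic acid poorly. Don't substitute the Brij 58 in some fas1 recipes, since M. pachydermatis may fail to grow with it even when fatty acid is supplied. Dixon contains, per litre, 36 g malt extract, 20 g ox bile, 6 g peptone, 10 mL Tween 40, 2 mL each of glycerol and oleic acid, and 15 g agar, at pH 6. Autoclave it together and swirl while pouring. A litre of each covers twelve pairs, a rehearsal and spares. Refrigerate in the dark and use within two weeks.

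Start Malassezia on Dixon four days ahead, fas1 on supplemented YPD three days ahead, and wild type on YPD two days ahead, all at 30°C. On the day, wash the cells twice in sterile saline to limit fat carryover and adjust to OD600 0.5. Have each pair spot 5 µL of each suspension and three tenfold dilutions on every medium. The dilute spots matter most, since stored lipid allows a few divisions.

Expect wild type to grow on both YPD media and fas1 only with fat. M. pachydermatis may grow on plain YPD, because it scavenges trace lipids despite lacking fatty acid synthase. That makes a good discussion point, but for a cleaner negative, use yeast nitrogen base with glucose and your strains' auxotrophic supplements, with and without lipid. Rehearse either version with your actual strains.

Refrigerate the plates after three or four days so differences survive until session two, and photograph your rehearsal as a backup. M. pachydermatis is an occasional opportunist, so check local safety rules and have students score the plates taped shut.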